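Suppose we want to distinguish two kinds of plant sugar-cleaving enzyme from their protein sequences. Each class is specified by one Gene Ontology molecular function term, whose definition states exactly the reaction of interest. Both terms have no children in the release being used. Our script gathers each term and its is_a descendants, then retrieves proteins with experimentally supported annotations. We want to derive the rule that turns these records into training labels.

A hastily assembled class can contain correctly annotated proteins that lack the intended function. To see when, consider how a label arises.

A curator first assigns protein p to term t. The ontology then connects t to the root r through k is_a links. The label therefore rests on 1 + k claims, and the evidence code supports only the first. One false link admits a whole branch, as when the 2025-03-16 release puts glutamate-gated ion channels under amino acid transporters.

Write D(r) for the root and its descendants, and B for all misplaced terms and their descendants. The allowed set is A = D(r) − B, and a protein qualifies if it has an accepted direct annotation in A.

Here, neither root has children. Thus D(r) = {r}, and k = 0 for every protein. Each root already describes the desired reaction, so B is empty and A = {r}.

The existing script returns exactly this set's proteins. We run it unchanged, keep the experimental evidence filter, and train on the resulting labels.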